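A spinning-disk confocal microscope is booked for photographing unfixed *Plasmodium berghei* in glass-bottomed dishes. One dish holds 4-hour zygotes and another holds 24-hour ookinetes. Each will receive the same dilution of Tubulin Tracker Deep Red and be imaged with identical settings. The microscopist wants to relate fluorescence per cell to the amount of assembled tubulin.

These ookinetes are intact, so the dye must first get inside. Signal is roughly polymer content multiplied by the fraction occupied by dye. Zygotes admit dye, whereas mature ookinetes apparently exclude it, making that product nearly zero on any instrument.

It follows that entry must be opened. Give ookinetes 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, then stain. Only some will respond, and occupancy remains unknown, so report patterns and the proportion labeled without inferring polymer amounts. Findings differ among laboratories, so verify the effect against an untreated ookinete dish.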